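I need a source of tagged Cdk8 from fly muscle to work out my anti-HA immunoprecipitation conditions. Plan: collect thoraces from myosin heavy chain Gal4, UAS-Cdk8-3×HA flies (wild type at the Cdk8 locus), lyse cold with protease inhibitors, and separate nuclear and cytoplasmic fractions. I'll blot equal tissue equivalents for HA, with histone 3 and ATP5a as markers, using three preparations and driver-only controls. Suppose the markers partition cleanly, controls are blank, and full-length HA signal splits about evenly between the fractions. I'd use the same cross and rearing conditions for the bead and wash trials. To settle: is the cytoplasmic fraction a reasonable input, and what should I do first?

Let's follow the tagged protein from the muscle to the beads. We make it under Gal4 control, on top of endogenous Cdk8, so some may exceed the supply of cyclin C and Mediator partners and remain cytoplasmic. More may leak from nuclei during grinding, even while chromatin-bound histone 3 stays put. Either could matter for a localisation claim, but we only need accessible HA-tagged protein, and the same cross and rearing should keep supplying it.

During homogenisation, some protein stays with cuticle and myofibrils, and some could be clipped. Our blot already measures what survives those losses: the band is full length, it is absent from driver-only flies, and equal tissue equivalents put about half the recovered signal in the cytoplasmic fraction. That is a useful share.

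Next we clarify the input. ATP5a tells us this fraction contains mitochondria, so any Cdk8 attached to organelles or in aggregates could pellet, despite showing up well on an SDS blot. We'd have to lose most of it to spoil the trials, and nothing here suggests that would happen after mild detergent extraction. From there, the protein can stay unbound, leave in the washes, elute or remain on the beads, which is exactly what our trials will measure.

So yes, the cytoplasmic fraction is a reasonable input. First, we bring a fresh aliquot into cold IP buffer, for example 150 mM NaCl and 0.5% NP-40 with protease inhibitors, clarify it and run a small anti-HA pull-down beside driver-only extract. We blot matched equivalents of pellet, cleared input, flow-through, washes and eluate, using directly conjugated anti-HA or a light-chain-specific secondary because tagged Cdk8 runs near IgG heavy chain. Then we split one pooled extract to titrate beads and compare washes.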